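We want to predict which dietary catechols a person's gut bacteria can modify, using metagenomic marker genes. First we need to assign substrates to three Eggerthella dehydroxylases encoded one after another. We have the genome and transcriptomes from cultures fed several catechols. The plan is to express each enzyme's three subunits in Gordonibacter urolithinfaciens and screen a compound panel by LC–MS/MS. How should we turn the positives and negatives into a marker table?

The tandem arrangement matters here, because such enzymes may share accessory genes that your inserts leave behind. Your table could then record true substrates as negatives.

Consider how a product peak arises. The enzyme must be made, matured and supplied with electrons, and it must accept the compound. A blank reports on specificity only when the other conditions hold. Those conditions depend on neighboring genes that Gordonibacter cannot be trusted to replace.

Could you select those neighbors by annotation? Dopamine dehydroxylase shows why not. Besides dadhAB, it needs dadhD–H, encoding a helicase-domain protein, a hypothetical protein, a chaperone and two membrane ferredoxins, while its predicted anchor is dispensable. Being switched on together is a safer guide, and the design follows from that.

1. Take every neighbor induced with each enzyme, plus its regulators. Where expression data are lacking, take the whole cluster, setting its boundaries by comparison with relatives.
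2. Shared genes may be constitutive and show no induction, so inspect both ends of the array and include any accessory block.
3. Sets need not be interchangeable, so give each enzyme its own array's set. The catechin set cannot support the dopamine enzyme.
4. A test compound may fail to induce expression, so consider a cumate promoter. Keep all accessory genes transcribed, including any dadhD counterpart, and build a natively regulated benchmark.
5. Protein can be present yet inactive, so demand product by LC–MS/MS. Missing protein suggests regulation or the helicase-domain gene, whereas inactive protein suggests maturation or electron transfer.
6. Trim only working constructs, one gene at a time, and retest combined deletions.

Enter negatives in the table only for a construct that is active on some substrate and expressed during the screen. Mark the rest as unresolved. The detailed requirements are known from one locus in one host, so each enzyme needs that positive control.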